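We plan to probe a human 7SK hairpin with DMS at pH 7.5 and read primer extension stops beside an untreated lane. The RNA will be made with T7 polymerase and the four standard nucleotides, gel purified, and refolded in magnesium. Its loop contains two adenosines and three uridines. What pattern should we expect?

Stops from broken RNA are the common concern, but your untreated lane will reveal those.

Any RNA whose chemistry might differ from its written sequence raises another question. In cellular 7SK, a reproducible U band may mark pseudouridine and should be retained and checked with CMCT, since findings vary among labs. That requires something to have modified the RNA. Yours is built from standard nucleotides and never meets a modifying enzyme, so it contains no pseudouridine.

Expect bands at exposed A and C, probably including your loop adenosines, and little at uridines even if they are unpaired. Subtract background and fold with A and C restraints as usual. You have no need for CMCT mapping.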